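Protein interaction predictors are built to find which molecules work together, and are judged by how many top guesses prove right. But pairs of identical proteins are unusually safe bets. A program that favours them can lead the field while finding almost no new partners, and fresh experiments will confirm its guesses.

A score can thus be perfectly reproducible and still owe its size to something other than the advertised quality. Consider a case from brain imaging.

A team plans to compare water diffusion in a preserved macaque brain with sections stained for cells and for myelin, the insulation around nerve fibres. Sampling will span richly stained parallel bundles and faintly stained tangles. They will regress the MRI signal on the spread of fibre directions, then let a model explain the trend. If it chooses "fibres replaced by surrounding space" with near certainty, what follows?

Sorting these samples by one trait also sorts them by another, and a trend along the first will contain the effects of both. Just as the accurate program is also the one rich in easy guesses, the tangled tissue is also the tissue poor in myelin. The team could wrongly decide that their measure of spread is really a measure of fibre loss.

Spreading and loss both make diffusion less directional. The main distinction is that loss also slightly shifts the signal averaged over all directions. With myelin falling steeply as spread rises, expect that shift to appear and loss to win. Before concluding anything, the team should put the amount and directional spread of both stains into one regression. They should then give the model the adjusted trend, checking that any effect attributed to spread leaves the average signal essentially untouched.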